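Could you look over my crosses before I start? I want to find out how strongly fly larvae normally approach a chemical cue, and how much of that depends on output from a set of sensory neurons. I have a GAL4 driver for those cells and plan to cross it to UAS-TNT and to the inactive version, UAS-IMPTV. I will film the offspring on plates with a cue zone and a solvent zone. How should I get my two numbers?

Most people would call the IMPTV score normal and subtract the TNT score from it. However, the inactive protein can itself blunt a behavior, leaving its carriers partway between unaffected and silenced animals. Your first number could then be too low.

Add a cross that expresses neither toxin: UAS-TNT with your driver's empty landing site. Use its offspring to choose a dose from a dose-response curve. Then run all three genotypes together in matched backgrounds, with driver-only larvae to reveal GAL4 effects.

For every plate, divide cue time minus solvent time by total time. Compare the genotype means with Tukey intervals.

The non-expressing mean is your first number, normal attraction. IMPTV minus TNT is your second, the loss attributable to blocked output, provided expression is comparable. Also report non-expressing minus TNT as the whole deficit, and non-expressing minus IMPTV as the portion arising without cleavage.

That last portion may be negligible for your cue, but only a small difference with a narrow interval shows this. If both toxin groups drop about equally, you cannot credit silencing.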